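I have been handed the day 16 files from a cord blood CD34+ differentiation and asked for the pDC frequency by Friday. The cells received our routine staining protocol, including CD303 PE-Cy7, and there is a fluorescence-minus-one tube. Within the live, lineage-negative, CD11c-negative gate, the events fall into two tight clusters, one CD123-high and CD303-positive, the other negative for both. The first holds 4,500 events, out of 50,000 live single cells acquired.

CD303 fluorescence reports bound antibody, which does not always mean CD303 protein. In these cultures, CD123-intermediate cells can capture antibody, probably through CD64, despite routine blocking and a clean fluorescence-minus-one tube. That would call for human IgG together with an Fc blocker.

My plots have no intermediate population, though. All the positive events are CD123-high, where staining is expected to be real, so I have no reason to restain. I will set the gate from the control as usual and report 4,500/50,000, or 9% of live cells.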